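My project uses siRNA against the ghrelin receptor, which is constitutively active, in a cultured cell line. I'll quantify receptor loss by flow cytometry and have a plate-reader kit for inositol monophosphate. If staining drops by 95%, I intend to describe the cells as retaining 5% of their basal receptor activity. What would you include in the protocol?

Include receptor-null cells and measure the activity itself. With the viral receptor US28, inositol phosphate signaling falls far less than protein does. That isn't established for your receptor or for siRNA, so check before converting staining into activity.

Assay control, knockdown and knockout cells together under matched treatment. Confirm that controls exceed the knockout, then report (knockdown − knockout) / (control − knockout).

If knockdown matches knockout, it is sufficient for this readout. If it signals well above, call it active whatever the staining shows, and use the knockout when you need zero.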